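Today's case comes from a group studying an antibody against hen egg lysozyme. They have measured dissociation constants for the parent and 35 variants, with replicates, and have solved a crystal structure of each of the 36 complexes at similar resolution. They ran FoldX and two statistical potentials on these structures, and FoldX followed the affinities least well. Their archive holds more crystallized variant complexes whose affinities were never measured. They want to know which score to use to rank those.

A scoring function sees only the coordinates it is given. When a program has built those coordinates from a template, the benchmark tests that program along with the score. A useful score can then look poor because of errors that all the models share, and you would rebuild with a second program, making sure that one of the two is Rosetta, before rejecting it.

But look at where these coordinates came from. Every complex has its own crystal structure, and so does every complex the group wants to rank. No model builder stands between a template and the score, so there is none to vary. The ordinary comparison answers their question.

First, give each structure the preparation that each score calls for, such as side-chain repair for FoldX, and calculate the binding scores.

Second, convert the affinities using ΔG = RT ln Kd, with Kd in molar units, and calculate each score's Pearson correlation with ΔG. With only one antigen, you have no offsets between antigens to worry about.

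Third, find out what the assay allows. Make two copies of the measured energies, add independent Gaussian noise matching the experimental error to each, and correlate them. Repeat this many times, and take the average as a rough ceiling.

Fourth, resample the variants with replacement, recalculating the differences between the scores' correlations each time. With 36 complexes, a small lead may well be chance.

Finally, confirm the leader on variants that played no part in choosing it. Here that means measuring affinities for some of the archived complexes.

If FoldX remains clearly behind, the group can set it aside for this job and rank the archive with the winner. They should still expect some individual rankings to be wrong, and should follow up a generous range of candidates.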